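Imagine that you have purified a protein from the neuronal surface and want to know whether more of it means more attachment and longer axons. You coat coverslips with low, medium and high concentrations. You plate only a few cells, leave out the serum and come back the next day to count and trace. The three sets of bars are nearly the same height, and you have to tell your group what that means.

You may be tempted to say that the protein does nothing. But what would those neurons have done on plain glass? Quite possibly they would have grown just as far. Cells seem to put down a carpet of their own proteins, even under these spare conditions. A powerful promoter like laminin can rise above that baseline, while a subtler effect disappears into it.

So here is the thing to remember. You must take away every other foothold before you can measure this one. We do that with polyethylene glycol, or PEG, which resists protein adsorption.

We start with glass carrying gold dots about 5 nm across, arranged hexagonally by block copolymer micelle nanolithography, and we examine each batch in the electron microscope. We cover the glass between dots with PEG-silane. On the gold we put a thiol-nitrilotriacetic acid linker, and then nickel. The nickel catches a His tag at the membrane-proximal end of our ectodomain, so the molecule points outward as it would on a cell. Use 1 µg/mL in PBS overnight at 4°C, wash five times for 15 minutes each, and plate.

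Spacing is now your dose. Divide 1.155 × 10⁶ by the square of the spacing in nanometers, and you have molecules per square micrometer, assuming one per dot. Thirty nanometers gives about 1,300, and 140 gives about 60. Begin near the membrane's natural density and spread the dots until cells no longer attach.

Will this matter in your system? Laboratories disagree, and the carpet is an inference, so check. Run bare glass, laminin and PEG alone. The PEG should be virtually empty, and antibody staining, cells and axons should all halt where the dots end.

Then read each outcome by itself, filling in spacings around any sudden change. Do not count on longer axons than you saw on glass. Equal growth now tells you that your protein is sufficient.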